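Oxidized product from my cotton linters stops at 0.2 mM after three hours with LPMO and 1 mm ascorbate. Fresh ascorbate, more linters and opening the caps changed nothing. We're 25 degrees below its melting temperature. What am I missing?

Your LPMO has most likely been oxidatively inactivated, which can happen far below its melting temperature. Ascorbate and oxygen generate H2O2, which damages the copper site of reduced enzyme that isn't bound to substrate. Linters offer little accessible surface, so much of the enzyme is exposed, and once it is dead, more reductant, substrate or air cannot help.

Try fresh copper-loaded LPMO alone, at the original dose. Enough ascorbate can remain after three hours, and adding more with the enzyme can lower the yield, probably through extra peroxide. To check, split a freshly stalled reaction and add buffer, ascorbate, LPMO, or LPMO plus ascorbate, then compare product after about 20 hours. If only portions given enzyme restart, you have your answer. Replenish ascorbate only if the combination beats enzyme alone. For the next run:

- Compare 0.1 and 0.3 mM ascorbate with your 1 mM, judging by yield at 24 hours.
- Desalt the enzyme after copper loading, because free copper accelerates peroxide production.
- Use more or finer linters from the start, and allow 30 minutes of binding before adding ascorbate.

If it still dies early, try 1 mM gallic acid as the reductant, or add the enzyme in portions.

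If fresh enzyme does nothing even with ascorbate, check the measurement. Dilute a sample to rule out detector saturation. Also, if you measure only soluble products, digest the washed fibres with an LPMO-free cellulase and measure again, because much of the oxidation on linters can stay on the solid.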